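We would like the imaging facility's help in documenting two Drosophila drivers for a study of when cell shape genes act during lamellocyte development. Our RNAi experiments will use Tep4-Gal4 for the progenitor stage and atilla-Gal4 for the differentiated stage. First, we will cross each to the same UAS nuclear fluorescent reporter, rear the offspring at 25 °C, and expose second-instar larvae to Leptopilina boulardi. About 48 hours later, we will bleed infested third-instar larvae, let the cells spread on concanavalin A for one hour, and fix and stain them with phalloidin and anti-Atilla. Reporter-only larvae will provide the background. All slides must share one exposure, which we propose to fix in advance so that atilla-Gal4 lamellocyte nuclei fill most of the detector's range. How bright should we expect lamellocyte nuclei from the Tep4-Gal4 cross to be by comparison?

Sharing a reporter, rearing temperature and staining procedure removes several sources of unequal brightness. Reporter-only larvae will reveal leak and autofluorescence, and anti-Atilla with phalloidin identifies lamellocytes independently of either driver. An hour of spreading is short relative to reporter turnover. Any large difference should therefore reflect how much reporter each driver has caused the cells to accumulate.

The labels “progenitor” and “differentiated” do not settle that amount. Tep4-Gal4 marks lymph gland progenitors, but this says little about its activity in circulating cells after wasp attack. Tep4 encodes a complement-like immune protein, so continued or induced expression during the response is plausible. Nothing supplied shows that the driver is silent in lamellocytes.

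Even a prompt shutdown would not guarantee dim nuclei. These cells have differentiated within about two days, and both Gal4 and ordinary nuclear fluorescent proteins can persist for a substantial part of that time. Division would dilute the signal, and lamellocytes arising from circulating haemocytes might inherit little, but mature lamellocytes do not keep dividing. By contrast, atilla-Gal4 begins driving only as differentiation proceeds, and its reporter still needs time to accumulate and mature. Being the more specific marker does not make it the stronger driver.

If the Tep4-Gal4 nuclei are brighter, an exposure that nearly fills the range with atilla-Gal4 will saturate them, making unequal signals look alike. Substantial labelling would also matter for the RNAi study, because knockdown assigned to progenitors might continue in differentiated cells. Fluorescence alone would not distinguish ongoing driver activity from carryover, but either would weaken a clean separation of stages.

The facility should expect labelled, probably variable Tep4-Gal4 lamellocyte nuclei that may be as bright as the atilla-Gal4 nuclei or brighter. The ratio cannot be predicted with confidence, and there is insufficient reason to assume it is small. The common exposure should be fixed only after viewing a pilot slide from each infested cross, using whichever is brighter and leaving about twofold headroom.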